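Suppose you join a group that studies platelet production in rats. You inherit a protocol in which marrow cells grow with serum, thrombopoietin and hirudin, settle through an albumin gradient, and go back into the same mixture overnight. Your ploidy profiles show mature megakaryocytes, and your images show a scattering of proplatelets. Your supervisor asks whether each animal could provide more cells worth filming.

Think about what you are asking these cells to do. They had to keep cycling to become polyploid, but they make proplatelets almost solely in G1. By feeding them serum again, you may be encouraging another cycle.

With mouse cells, the answer is to mature them in serum and take it away straight after the gradient. More then form proplatelets within a day, seemingly because they arrest in G1. Marrow cells even manage without their usual hirudin.

Will rat cells respond? You must find out, because the mouse evidence comes from a single group, and other groups have had mixed results.

Take at least three independent preparations and mature them normally. After enrichment, wash gently without serum. Put half immediately into warm, serum-free DMEM and half into complete medium, matching the thrombopoietin. Take pictures every hour for 24 hours, and work out the percentage of all megakaryocytes with beaded, tubulin-rich extensions. And please check survival and actual numbers. If round cells simply disappear, your percentage rises and you have nothing extra to film.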